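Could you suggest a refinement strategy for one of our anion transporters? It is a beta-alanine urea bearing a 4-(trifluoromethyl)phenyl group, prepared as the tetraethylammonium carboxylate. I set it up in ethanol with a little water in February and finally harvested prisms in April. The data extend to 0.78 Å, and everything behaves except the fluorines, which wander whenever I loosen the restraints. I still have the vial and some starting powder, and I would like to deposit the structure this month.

Diffraction shows the electron density of whatever crystallised, which may differ from what you dissolved. In a basic salt with NH para to CF₃, two months in wet ethanol can be enough to turn that group into a carboxylic acid. Tighter restraints could hide the change while leaving ten surplus electrons in your model. I would proceed as follows.

1. Save the liquor, remaining prisms and powder. Obtain high-resolution negative electrospray spectra of each, washing the prisms first because their composition may differ from the solution's. Look for an anion 23.998 Da below the parent.

2. If you have fluorine NMR available, see whether the powder's signal near −60 ppm is missing from the aged material.

3. Remove the fluorines, refine everything else and examine the difference map. Together with the masses, this is your deciding evidence. Carboxyl appears as two peaks roughly 123° apart on a planar carbon, usually close to the ring plane. CF₃ appears as three peaks roughly 106° apart at 1.33 Å, or as a ring. Ignore the bond to the arene, which is about 1.49 Å either way.

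4. If you find carboxyl, refine two unrestrained oxygens. Distances near 1.21 and 1.31 Å indicate an acid, while two near 1.25 Å indicate carboxylate. Place the proton using these lengths, the map and O···O contacts of 2.5–2.7 Å. Hydrolysis releases acid, so recount your cations and revise the formula.

5. If fluorine is supported, use two restrained CF₃ orientations. Consider a mixture only if the prisms themselves contain both species.

Deposit once the map is flat, the ellipsoids are sensible, the charges balance and the mass agrees. Precedent is slim and the rate unknown, so you may simply have disorder. If it has converted, report it as a different compound, regrow the parent quickly from fresh material in dry solvent, and check your stored solutions of related transporters.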